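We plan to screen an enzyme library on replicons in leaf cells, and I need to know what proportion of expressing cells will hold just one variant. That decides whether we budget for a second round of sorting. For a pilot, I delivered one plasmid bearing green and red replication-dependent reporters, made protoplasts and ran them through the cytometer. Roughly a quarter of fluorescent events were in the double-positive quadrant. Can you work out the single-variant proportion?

That proportion depends on founder number, which one quadrant cannot determine. Linked reporters arrive together yet can establish very unequally, hiding many multiple-founder cells among the single colours. Assuming equality could halve the founder estimate and make your screen look too clean.

Export the green-only (G), red-only (R) and double (B) counts for each repeat. Under independent Poisson founding, the mean is λ = ln(1 + B/R) + ln(1 + B/G), and the first term divided by λ is green's share. Budget using λ/(exp(λ) − 1), the fraction of expressing cells with exactly one founder.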